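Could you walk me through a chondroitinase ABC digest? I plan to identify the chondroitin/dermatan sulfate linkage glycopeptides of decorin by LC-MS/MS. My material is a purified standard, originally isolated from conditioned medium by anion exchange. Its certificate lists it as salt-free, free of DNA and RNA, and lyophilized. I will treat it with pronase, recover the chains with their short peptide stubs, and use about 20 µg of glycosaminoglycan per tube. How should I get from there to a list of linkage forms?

An ordinary digest suits this material. Extra preparation is called for with crude anion-exchange fractions of conditioned medium, because nucleic acids co-purify with the chains and can inhibit the lyase. In material from rat insulinoma cells, that can leave mainly octasaccharide remnants, which a hexasaccharide search misses. Your standard is certified free of DNA and RNA, so a nuclease would have nothing to remove.

1. Make sure the pronase has been removed or heat-inactivated, so that it cannot attack the lyase.

2. Dissolve each 20 µg portion in the digestion buffer recommended for your chondroitinase ABC, typically a Tris and acetate buffer near pH 8.0.

3. Add the lyase at the supplier's recommended dose for complete digestion, and incubate overnight at 37 °C. Include one tube without enzyme and one without substrate.

4. Confirm that the enzyme was active by looking for increased absorbance at 232 nm relative to those controls. The unsaturated products absorb at that wavelength.

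5. Stop the reaction by heating. Desalt by a method that retains small, hydrophilic glycopeptides, and acquire the LC-MS/MS data.

6. Build a mass list from the plausible peptide stubs carrying hexasaccharide remnants, with sulfated and sialylated forms. Add remnants of up to fourteen sugars, since a few longer ones can survive in clean material and listing them costs no bench time.

7. Match theoretical masses within 15 ppm, verify the fragment spectra manually, and sum the intensity for each remnant size. About nine-tenths of the linkage signal in hexasaccharides, together with a clean chromatogram, means that the protocol needs no adjustment.

Go ahead with the usual digest, without nuclease, and center your analysis on the hexasaccharides.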